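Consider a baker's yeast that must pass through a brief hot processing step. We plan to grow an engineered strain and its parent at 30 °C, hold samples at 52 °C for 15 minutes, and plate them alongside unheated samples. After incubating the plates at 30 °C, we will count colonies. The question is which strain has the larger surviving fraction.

Is one exposure enough? It can fall short when you care about continued growth in heat. CEN.PK-derived yeast given Kluyveromyces marxianus ERG1 in place of its own, for instance, takes three daily passages in YPD at 40 °C to show a density advantage.

But look at our treatment. Neither strain grows at 52 °C, and the trait we want is survival of those 15 minutes. A single shock measures precisely that. So heat replicate samples once, plate them, divide each heated count by its unheated count after correcting for dilution, and compare the surviving fractions.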